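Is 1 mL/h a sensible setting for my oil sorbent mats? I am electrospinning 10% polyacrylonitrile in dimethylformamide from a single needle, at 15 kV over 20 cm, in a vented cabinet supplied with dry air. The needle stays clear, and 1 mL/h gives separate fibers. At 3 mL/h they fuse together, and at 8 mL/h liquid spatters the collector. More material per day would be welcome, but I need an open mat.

Yes, stay near that rate. Pushing through poor spinning can pay with ethyl cellulose in aqueous ethanol, which can recover at 100–150 mL/h, probably because fast flow prevents tip drying and ethanol loss precipitates the airborne polymer. You are using dimethylformamide alone, which evaporates slowly and leaves no nonsolvent behind. Your fibers are simply landing wet, and extra flow will make them wetter. Increase from 1 mL/h in small steps, inspect each sample under a microscope, and settle just below the rate where fusion begins.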